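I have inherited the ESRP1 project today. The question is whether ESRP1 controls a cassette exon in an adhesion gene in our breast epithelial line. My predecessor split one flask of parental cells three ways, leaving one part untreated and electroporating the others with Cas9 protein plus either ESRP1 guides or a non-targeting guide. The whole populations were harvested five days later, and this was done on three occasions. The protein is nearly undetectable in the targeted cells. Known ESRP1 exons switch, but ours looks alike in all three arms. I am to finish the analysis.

Before I accept a flat result, I want to know how much protein the comparison actually spanned. I would worry if the reference were a clone grown out under Cas9 selection. Such a clone can carry a small fraction of the original protein while still giving a band, so comparing it with a knockout may reveal only the most sensitive exons. I would then have to measure it against parental lysate before interpreting anything.

Here, nothing was selected or cloned, and one arm consists of the untreated parental cells themselves. That arm has the parental level by definition. The comparison already runs from normal ESRP1 to almost none, and five days leaves much less room for adaptation than weeks of cloning. I can analyse this in the usual way.

First, I will check that our exon has adequate junction coverage in every sample, since a few reads would give too noisy an estimate.

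Second, I will calculate inclusion as I/(I + S), where I is the mean count across the two inclusion junctions and S is the skipping count. Using a fraction keeps changes in transcript abundance from looking like splicing changes.

Third, I will subtract each reference from the targeted sample within each occasion, then calculate the mean differences and their confidence intervals. Comparing the two references will also show whether electroporation itself did anything.

Fourth, I will put the known exons through the same calculation and confirm them, along with ours, by RT-PCR on the remaining RNA.

Finally, I will write it up with the blot. If the intervals are tight around zero and the PCR agrees, I will say that removing nearly all ESRP1 has little effect on this exon in these cells over five days. I see no reason to delay that for a screen of control clones or a graded rescue.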